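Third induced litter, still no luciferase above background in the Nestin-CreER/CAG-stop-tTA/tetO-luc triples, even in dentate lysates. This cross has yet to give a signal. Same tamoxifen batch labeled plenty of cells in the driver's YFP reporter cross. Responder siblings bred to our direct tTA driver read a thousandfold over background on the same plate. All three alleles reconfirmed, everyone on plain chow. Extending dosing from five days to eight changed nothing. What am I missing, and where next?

My bet is the CAG-stop-tTA line, the one component your controls haven't validated. A converter can give nothing in a new cross, even with a strong promoter and success elsewhere. It may be silenced or recombine poorly, and neither genotyping nor an easily recombined YFP reporter would reveal that.

Run PCR across the stop cassette and tTA RT-qPCR on induced dentate, with uninduced tissue as the negative control and your direct driver as the RNA positive. No excision suggests poor recombination, while excision without transcript suggests silencing. Targeted cells are sparse, so sort or culture progenitors if results are borderline.

For a decisive test, inject AAV-Cre into stop-tTA/tetO-luc hippocampus and assay three weeks later. Strong signal points to too few recombined cells, so try a four to six week chase or another driver. If it stays dark despite excision, or CreER excision remains poor, switch converters. I'd start with ROSA-LNL-tTA, which uses only the endogenous Rosa26 promoter but can work where the CAG-driven ztTA fails. That may not hold with your driver and responder, so test a few triples with and without tamoxifen before expanding. Pause further inductions of the current cross meanwhile.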